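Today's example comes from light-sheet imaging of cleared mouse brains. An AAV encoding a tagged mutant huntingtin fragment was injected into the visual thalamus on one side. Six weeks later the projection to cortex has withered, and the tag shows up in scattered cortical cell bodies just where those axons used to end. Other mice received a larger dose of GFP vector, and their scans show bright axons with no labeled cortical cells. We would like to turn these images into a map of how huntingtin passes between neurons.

Pictures like these can arise without any huntingtin changing cells. Vector particles may travel down axons, escape as the terminals die, and transduce cortical neurons, which then make the protein themselves. Put that among your leading explanations.

You will want to point to the GFP mice. But their axons never broke down, so whatever their dose, they give you no reason to prefer protein transfer. The same reporter can turn up downstream once its pathway degenerates.

So mix the GFP vector with the damaging huntingtin dose. Compare that with GFP alone, matching capsid, promoter, total particles and survival time, and add a huntingtin dose that spares the axons. If cortical cells turn green only with degeneration, call the spread nonspecific. If they hold only huntingtin despite degeneration and sensitive GFP detection, protein transfer gains support.

The evidence for vector escape is indirect, and leaked GFP could also be taken up, so probe those cells for transgene RNA and vector genomes. Until then, your map cannot tell you whether protein or vector moved.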